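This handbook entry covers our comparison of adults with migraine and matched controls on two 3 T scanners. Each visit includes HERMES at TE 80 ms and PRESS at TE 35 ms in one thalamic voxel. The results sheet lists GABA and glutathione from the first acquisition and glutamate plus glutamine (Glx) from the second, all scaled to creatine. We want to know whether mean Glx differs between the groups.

Glx needs special handling when it is fitted from HERMES. In adults, the sum spectrum usually gives more between-person scatter than the GABA difference spectrum and can depend on linewidth. Neither reliably preserves the ordering given by short-TE PRESS, even after rescaling. Our Glx column comes from PRESS at 35 ms, so the standard analysis applies.

1. Keep the listed Glx/creatine as the primary outcome. It already comes from the preferred acquisition, and running HERMES during the same visit creates no need for a correction.

2. Review the spectra while blind to diagnosis. Apply the usual limits for motion, lipid contamination and fit quality, because exclusions made after unblinding can favour an expected answer.

3. Calculate the coefficient of variation (CV = SD/mean) and the correlation with linewidth on each scanner. These routine checks can reveal poor shimming or fitting. A thalamic CV of roughly 15–25% is unremarkable.

4. Check the sample size using about 16 × (CV/d)² people per group, where d is the expected percentage difference. This gives 80% power at two-sided α = 0.05. For example, assuming a CV of 20% and a difference of 10% calls for 64 per group.

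5. After unblinding, compare spectral quality between groups. If patients moved more, poorer spectra could resemble a metabolic difference.

6. Regress Glx/creatine on group, linewidth and scanner, and report the group effect with its confidence interval. The covariates help separate technical differences from those associated with migraine.

7. State the sequence and echo time beside the result, so readers know where Glx came from. No agreement analysis is required, because no measure is being substituted.

Experience with HERMES Glx varies among laboratories. Anyone proposing to drop PRESS from a future protocol should first check our paired scans for a consistency intraclass correlation above about 0.75.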